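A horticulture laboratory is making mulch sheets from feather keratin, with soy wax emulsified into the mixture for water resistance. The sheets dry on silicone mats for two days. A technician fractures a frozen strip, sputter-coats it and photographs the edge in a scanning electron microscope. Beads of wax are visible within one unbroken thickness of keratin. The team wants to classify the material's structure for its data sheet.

**Question 1. Which structures could give this picture?**

The sheet could contain wax dispersed throughout, or it could have a bead-filled core between wax-enriched faces. The microscope is mainly displaying hills and hollows on the coated break, so chemically different regions may look joined without any seam. Seeing beads cannot distinguish the two possibilities, and taking more fracture pictures is unlikely to help.

**Question 2. How can the technician tell them apart?**

He needs to see dyed wax in an optical section, which makes the third step below the most informative.

1. He mixes a fat-soluble dye, such as Sudan III, into the wax before making the emulsion. He casts it normally and also prepares keratin sheets with no lipid.
2. He keeps a portion of the liquid at the drying temperature for two days or longer. A tinted cream suggests that the wax may segregate.
3. He views slices through both kinds of sheet at approximately 200× using differential interference contrast. He seeks strips of concentrated dye along the exposed side and the mat side, while the lipid-free slices show what an ordinary edge looks like. Wax that rises in a tube can still form a layer against the mat.
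4. He mounts separate pieces face up and face down for SEM at about 1000–2500×. He visits several spots on each, since porous wax crusts and irregular coatings may be discontinuous.
5. He tests both materials for contact angle, gloss and water vapor permeability. Differences are only suggestive, because roughness and the nature of the lipid contribute as well.

**Question 3. What belongs on the data sheet?**

With dyed strips and internal beads, the entry should read "partly stratified, with some dispersed wax". With dye across the whole depth and consistent surface findings, it can read "dispersed". Until then, it should state that SEM resolved beads but no layers, and that either surface might still be enriched in wax. The concern comes from sparse, qualitative evidence with a different protein, so keratin needs testing before either label is used.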